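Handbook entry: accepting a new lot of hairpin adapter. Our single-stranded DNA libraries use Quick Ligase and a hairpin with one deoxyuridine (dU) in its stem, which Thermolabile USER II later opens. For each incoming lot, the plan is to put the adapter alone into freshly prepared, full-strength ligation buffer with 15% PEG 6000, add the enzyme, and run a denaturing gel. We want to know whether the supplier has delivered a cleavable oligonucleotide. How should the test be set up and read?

Add the enzyme directly. Poor cutting arises when USER II goes into a completed Quick Ligase/PEG reaction that has been heated to 95°C and diluted twofold, where only about a tenth of the ligated product opens. This test uses free adapter in fresh buffer, which is cut almost completely even with 17.5% PEG 6000.

1. Divide the adapter mixture equally between two tubes, so that both start with the same amount of DNA. No cleanup is needed.
2. Add USER II to one and the same volume of water to the other. The second tube shows how much intact adapter you began with.
3. Incubate both for 15 minutes at 37°C, so that the enzyme is the only difference between them.
4. Load equal volumes on a denaturing gel, which separates the cut pieces from the intact strand.
5. Quantify the intact bands and calculate cleaved fraction = 1 − (treated intensity / untreated intensity).
6. Accept the lot if cleavage is nearly complete, since that shows the supplied adapter can be cut.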